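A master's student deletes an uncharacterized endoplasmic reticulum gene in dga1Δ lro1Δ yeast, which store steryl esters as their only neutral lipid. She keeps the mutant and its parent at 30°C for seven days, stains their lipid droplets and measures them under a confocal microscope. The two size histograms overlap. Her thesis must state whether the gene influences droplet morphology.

**1. Why should she first regrow both strains at 37°C for 24 hours?**
Warmth raises steryl ester content and droplet number, giving defects a chance to show. One day is enough.

**2. Why are her overlapping histograms inconclusive?**
At 30°C this background has so few, small droplets that even removing seipin, a key assembly factor, changes little.

**3. What would make a negative result believable?**
The warmed cultures must be viable and stationary, the parent must gain droplets, and a matched seipin deletion must look distinctly abnormal. Even then, her gene may respond differently from seipin.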